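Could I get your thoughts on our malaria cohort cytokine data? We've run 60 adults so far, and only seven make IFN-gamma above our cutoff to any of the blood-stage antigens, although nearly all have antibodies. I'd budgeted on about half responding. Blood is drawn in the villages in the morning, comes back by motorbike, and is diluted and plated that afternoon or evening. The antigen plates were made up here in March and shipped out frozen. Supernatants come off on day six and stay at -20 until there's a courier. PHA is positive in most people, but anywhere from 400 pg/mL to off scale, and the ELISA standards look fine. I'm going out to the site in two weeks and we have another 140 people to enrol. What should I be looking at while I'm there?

Look first at the time and temperature between bleeding and plating. Hours on a hot motorbike can wipe out antigen responses while PHA survives. Plot your existing results against delay and enrolment date before you go.

On site, split blood from six to eight adults, including previous responders. Plate half within two hours and half after the usual journey, comparing March plates with fresh antigen and including PPD. If delay matters, transport insulated at 20 to 25°C and plate within four hours, or start cultures in the village. If fresh antigen wins, replace the plates. Also check incubator temperature, CO2, evaporation and freezer outages.

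If your antigens are peptides, they may degrade too early for a six-day blood culture. This varies between labs, so compare overnight stimulation and low-endotoxin recombinant protein before switching to either.

I'd pause enrolment until then. If prompt cultures with fresh antigen, including protein, respond only to the controls, your rate may be real, since antibodies predict malaria IFN-gamma responses poorly.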